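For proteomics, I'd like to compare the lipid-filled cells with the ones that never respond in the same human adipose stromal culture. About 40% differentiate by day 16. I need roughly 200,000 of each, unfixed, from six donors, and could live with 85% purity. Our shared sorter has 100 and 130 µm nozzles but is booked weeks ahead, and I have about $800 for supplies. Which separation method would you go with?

I'd separate them by buoyancy, which is cheap, gentle and has a good chance of reaching 85% purity. Adipocytes float in plain medium in some cultures and pellet in others, for unclear reasons, so first spin a sample at 200 g for three minutes and check both surface and pellet. If they separate cleanly, just harvest and wash each fraction. If many adipocytes pellet with the nonresponders, use an iodixanol (OptiPrep) step, which should fit your budget.

Start with about 1.5 to 2 million cells per donor to allow for losses. Detach with trypsin or TrypLE, adding collagenase if the sheet clumps. For the density step, without pelleting first, mix the suspension with OptiPrep to about 1.03 to 1.04 g/mL, overlay with a little PBS and spin at 200 to 300 g for ten minutes with the brake off. Collect the lipid-filled cells from the surface and interface with a wide-bore tip, and the nonresponders from the pellet.

Pilot this on one donor, counting both fractions with BODIPY and Hoechst. If cells with droplets contaminate the pellet, raise the density. If undifferentiated cells come up, lower it and check for clumps. Wash both fractions equally in protein-free solutions, refloating the adipocytes at the density that worked, because serum albumin will swamp your spectra. SP3 or S-Trap cleanup suits these cell numbers.

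If purity falls short, sort on BODIPY or LipidTOX with the 130 µm nozzle at low pressure. That resolves cells with small droplets better but loses more of the largest. I'd book a slot now and cancel if the pilot works.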